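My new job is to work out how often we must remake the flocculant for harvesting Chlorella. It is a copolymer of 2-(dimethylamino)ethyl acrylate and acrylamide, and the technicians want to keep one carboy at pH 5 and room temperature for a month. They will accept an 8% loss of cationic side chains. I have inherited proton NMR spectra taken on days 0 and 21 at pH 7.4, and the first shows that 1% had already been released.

My first impulse is to get a rate from those two spectra and divide by 250 for the lower hydroxide concentration. Both moves would flatter the carboy. Polymers with this side chain hydrolyse quickly for about a day and then ease off, so a three-week average understates the start. More seriously, pH 5 is likely to slow them only about sevenfold early and twentyfold later.

My budget is B = −ln(0.92) + ln(0.99) = 0.073. Borrowing an initial rate of 0.016 per day gives four or five days. That rate is not established for an acrylamide copolymer, so I need my own.

I will follow the released fraction x in the real pH 5 mixture, taking spectra at once, several times that day and daily for a week or more, with a pH reading each time. From −ln(1 − x) against time I will fit an early slope k1, a late slope k2 and their breakpoint t1. Using upper confidence bounds on the slopes, my limit is t1 + (B − k1·t1)/k2, or B/k1 if the budget runs out before t1. Then I will age a second batch to that date as a check.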